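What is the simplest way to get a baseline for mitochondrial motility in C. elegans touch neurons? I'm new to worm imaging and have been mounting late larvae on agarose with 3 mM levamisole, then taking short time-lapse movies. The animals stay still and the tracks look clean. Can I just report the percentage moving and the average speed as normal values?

Those values would describe levamisole-treated worms. Although it stills the animal, the drug tends to raise the percentage of moving mitochondria about twofold and reduce their anterograde speed, so you could overestimate one and underestimate the other. For a baseline, hold worms under a microfluidic membrane without drug. Report 100 × moving / total per animal, with speeds listed separately by direction, and leave your earlier movies out of the averages. This hasn't been tested widely, so check your setup by adding levamisole to another group in the same device at the same pressure.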